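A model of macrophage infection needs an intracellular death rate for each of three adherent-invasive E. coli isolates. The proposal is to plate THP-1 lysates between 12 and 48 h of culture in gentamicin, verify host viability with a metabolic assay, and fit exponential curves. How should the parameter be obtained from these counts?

Some such isolates exit dying THP-1 cells alive, even with an unchanged metabolic signal. The intracellular population N therefore depends on division b, death d and exit e:

dN/dt = (b − d − e)N.

The fitted decay constant is k = d + e − b. Continuous gentamicin destroys the evidence for e, so it needs its own measurement.

At several times, including the steepest decline, wash twice with PBS, plate the last wash for carryover, and supply 1 mL of drug-free RPMI for T = 2 h. Plate the pelleted supernatant (S) and the same well's 1% Triton lysate (L). If division and death are slight during T:

e ≈ −ln[L/(S + L)]/T.

This approximation applies only to that window and counts detached infected cells as exit.

Any external multiplication would bias e upward. For each isolate, plate macrophage-free supernatant before and after 2 h at 37 °C, as optical density overlooks early divisions. If it grows, reduce T, initially trying 20 min and checking that S remains countable.

Give the model a separate exit term, and enter k − e as approximate net intracellular loss, meaning death minus division.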